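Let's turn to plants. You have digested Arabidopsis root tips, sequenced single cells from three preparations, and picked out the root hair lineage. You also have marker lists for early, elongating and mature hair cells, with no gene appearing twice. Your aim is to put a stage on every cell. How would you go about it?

Most of you would run `score_genes` and pick the winner. But think about what it subtracts. It splits genes into 25 expression bins and takes controls from each marker's bin. The last bin mixes fairly abundant transcripts with enormously abundant ones. If your mature markers sit near its ceiling, that list gets a head start in every cell, and young cells may be called mature. Having separate genes in each list does nothing about that.

So start with Adjusted Neighborhood Scoring. Combine the hair cells from all preparations and line up the genes by average log-normalized expression. Set aside any marker in the highest 50. Take one list's genes out of the line, and slide a window of 100 genes along it. For each marker, stop where the window's average best matches the marker's. Those are its controls. In each cell, subtract their mean from the marker, then average over the list. Repeat for the other lists, and now pick the winner.

Check that each score centers near zero. And keep the numbers, because roots develop continuously and labels hide the transitions.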